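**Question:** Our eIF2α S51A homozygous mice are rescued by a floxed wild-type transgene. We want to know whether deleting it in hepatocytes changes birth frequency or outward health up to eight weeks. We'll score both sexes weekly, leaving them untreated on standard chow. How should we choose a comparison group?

**Best answer:** Your obvious candidates are considered normal because they thrive in easy conditions. Such evidence can miss a weakness that appears only under greater demand. Seedlings slightly short of the hormone auxin, for instance, root almost normally on flat plates in steady light, but falter, for unknown reasons, on upright plates moved from darkness to light.

Likewise, rescued S51A homozygotes can die from normally survivable endoplasmic reticulum stress. To mislead you, though, the rescue would have to face a demand beyond those it is known to meet. Your mice stay untreated, and normal birth frequency and outward health are exactly what it delivers.

Use Cre-negative rescued homozygous littermates, matched for sex, and score them alongside the Cre-positive mice.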